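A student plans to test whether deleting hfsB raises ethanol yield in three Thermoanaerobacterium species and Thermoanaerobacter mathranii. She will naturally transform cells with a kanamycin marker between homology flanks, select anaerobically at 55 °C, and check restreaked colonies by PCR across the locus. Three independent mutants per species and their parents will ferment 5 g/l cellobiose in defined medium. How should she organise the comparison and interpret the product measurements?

The first thing I would consider is whether each culture is what its label says. These organisms look alike and grow under the same conditions, so a mix-up could pass for a yield change. However, selection, restreaking and PCR across the locus already exclude most wrong constructs and residual parent, provided the primers lie outside the homology flanks and only the mutant product appears. If the two alleles are similar in size, an internal hfsB primer resolves them. A contaminant or secondary mutation would have to shift all three independent mutants alike while sparing their parent, which is unlikely.

The marker could also affect the downstream hfs genes. That matters if she claims a mechanism specific to HfsB, which would need complementation or a markerless deletion, but she can still establish whether this deletion raises yield.

She should compare each species' mutants with their own parent, using the same medium batch, inoculum state and headspace ratio, since accumulated hydrogen shifts the products. All should ferment without kanamycin in sealed bottles, cooled before sampling. She should measure initial and final cellobiose, glucose, ethanol, acetate, lactate and hydrogen, along with growth and pH, and subtract any products carried in with the inoculum.

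Yield should be expressed per sugar consumed, so that incomplete fermentation is not mistaken for redirected flux. Her 5 g/l is about 14.6 mM cellobiose, and four ethanol per cellobiose gives a ceiling of about 58 mM, or 2.7 g/l. A consistently higher yield in the three mutants, with less acetate and hydrogen and reasonable carbon and electron balances, would show that the deletion redirects fermentation towards ethanol in that species. She should report each species separately, remembering that a parent already near the ceiling has little room to improve. The plan is sound for that purpose.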